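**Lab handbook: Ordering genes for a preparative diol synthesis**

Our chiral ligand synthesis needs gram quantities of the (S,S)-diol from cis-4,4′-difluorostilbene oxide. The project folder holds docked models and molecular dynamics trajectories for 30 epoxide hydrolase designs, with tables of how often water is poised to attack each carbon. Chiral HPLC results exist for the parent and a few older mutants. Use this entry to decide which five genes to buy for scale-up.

1. **Reject no design on its pose counts.** With aryl groups on the reacting carbons, even converged counts can pick enantiomers at chance level, apparently because decisive clashes and ring alignment emerge only in the transition state.
2. **Cut clusters of 300–350 atoms for as many designs as affordable.** Include substrate, water, catalytic residues and pocket lining, since side chains determine the clashes. Protonate according to the mechanism, cap with hydrogens and fix selected boundary atoms.
3. **Optimize the reactant and both transition states** with B3LYP-D3(BJ)/6-31G(d,p), because the competing barriers determine product purity.
4. **Refine the energies, since small differences matter.** Add zero-point and SMD corrections (dielectric constant 4) from that level to 6-311+G(2d,2p) single points.
5. **Convert to purity.** Use ΔΔE = E(unwanted) − E(wanted) and ee ≈ tanh(ΔΔE/2RT).
6. **Require correct preferences for the parent and mutants favoring each enantiomer before ordering.** Support for this approach is limited and retrospective. Expect errors of several kJ/mol, and treat closer rankings as ties.
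7. **Buy designs with large positive gaps and accessible barriers,** because a selective enzyme may be too slow for scale-up.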